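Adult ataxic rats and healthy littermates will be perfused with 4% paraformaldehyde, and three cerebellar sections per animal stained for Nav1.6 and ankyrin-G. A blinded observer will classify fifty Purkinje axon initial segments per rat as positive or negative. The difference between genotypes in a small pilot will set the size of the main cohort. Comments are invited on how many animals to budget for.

The calculation assumes that unstained means empty, in tissue that has been crosslinked. Probes miss targets whose sites are tucked away, and replication only makes that error more precise. The enzyme ADAM10 seems to leave dying T cells by one antibody's account, probably because its site becomes pressed against the membrane.

Here fixation could hide Nav1.6 unevenly, and the cohort would be sized to detect an artefact. In mice, a paraformaldehyde deficit can disappear with glyoxal and a better antibody. Rats need checking before numbers are set:

1. Perfuse additional pilot animals of both genotypes with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight.
2. Confirm Kv1.2-positive pinceaux in both groups, and use them to find segments, since ankyrin-G congests the granule layer.
3. Optimise the channel antibody on controls, aiming for nearly complete labelling.
4. Compare fixatives with that antibody and landmark, and budget only from a difference that survives restaining.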